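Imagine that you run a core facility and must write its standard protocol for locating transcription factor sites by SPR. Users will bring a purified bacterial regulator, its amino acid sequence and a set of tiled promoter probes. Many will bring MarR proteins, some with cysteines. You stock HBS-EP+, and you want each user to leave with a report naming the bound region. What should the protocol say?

Have the intake form ask whether the protein contains cysteine, and count even one. In a MarR repressor, the oxidized form can give strong signals on every tile while the reduced form reveals specific sites. Your stock buffer contains no reductant, so a single default protocol could send someone home wrongly believing that their regulator ignores sequence. How widely this occurs is unknown, which is why we write in both a precaution and a check.

The precaution is fresh 1 mM DTT in running and dilution buffers, starting with the first screen. TCEP used during purification is no substitute. Proteins without cysteine, or already giving discrete sites in plain buffer, follow the ordinary protocol.

The check applies whenever all the tiles respond. Staff rerun one batch with and without DTT. If discrete sites emerge with DTT, they map those. If everything still binds, they try dilution, salt or competitor and look for aggregation. If nothing binds, they try more protein and consider a requirement for oxidation. Require that comparison before anyone signs a report saying "no sequence preference."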